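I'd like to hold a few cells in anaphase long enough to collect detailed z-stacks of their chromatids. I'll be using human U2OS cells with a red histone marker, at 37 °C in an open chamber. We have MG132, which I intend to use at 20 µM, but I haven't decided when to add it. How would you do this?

Catching a short-lived stage makes the speed of response important, and a timetable from quick cells can make slower ones appear unresponsive. Microbiologists face something similar when cultures digest an isotope-labelled hydrocarbon weeks late and seem inactive on the usual harvest day. With MG132, the known slow case is Drosophila S2 cells, which must be dosed about 30–60 minutes before anaphase, probably because uptake is slow.

That difficulty arises only when the drug takes longer to act than the remaining cyclin B lasts. In U2OS at 20 µM it acts in time, so the standard method suits you.

Have the drug ready in warm medium and watch one metaphase cell closely. Add it the moment the sisters separate, since even 1–2 minutes afterwards is too late. Leave it in and collect your stacks while the chromatids remain apart and condensed.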